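Antibody staining of plant sections is meant to show where wall polysaccharides lie. I've been reading that the salty buffer used for CCRC antibodies can leave the LM and JIM series faint, probably by weakening their binding. An observer blames the tissue, reassured because the CCRC slides look fine.

My other reading concerned a scaffolded protein domain that melts unexpectedly early in CHAPS buffer, probably because the detergent stabilises its unfolded form. An ageing test then partly measures the formulation. In each case, something plentiful and taken for granted produces what looks like a property of the specimen.

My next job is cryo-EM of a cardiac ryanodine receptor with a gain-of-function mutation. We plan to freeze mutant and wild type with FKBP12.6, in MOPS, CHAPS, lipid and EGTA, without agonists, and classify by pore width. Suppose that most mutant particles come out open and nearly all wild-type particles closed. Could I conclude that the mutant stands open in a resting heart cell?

CHAPS is my unvaried background. The closed wild type would be like those bright CCRC slides, showing only that one protein withstands it. The mutant could be like the domain near its melting point, needing little help to change state.

Neither comparison gives me a direction. That comes from the skeletal receptor, where a sensitized mutant can be closed in resting bilayers yet mostly open in CHAPS and lipid, probably because of the detergent. For the cardiac protein this is only a suspicion, but I could greatly exaggerate the leak.

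I could conclude only that the mutant opens more readily in this preparation, which may itself be an activator. Even that requires identical detergent, buffer, supports and processing. I'll record both channels at rest and under mild stimulation, starting from 2 mM ATP at 40 nM free calcium and adjusting for the cardiac isoform. The stimulated ranking should match the grids. A matched pair in an unrelated detergent would test the role of CHAPS, and I'll report every open fraction beside its own wild-type control.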